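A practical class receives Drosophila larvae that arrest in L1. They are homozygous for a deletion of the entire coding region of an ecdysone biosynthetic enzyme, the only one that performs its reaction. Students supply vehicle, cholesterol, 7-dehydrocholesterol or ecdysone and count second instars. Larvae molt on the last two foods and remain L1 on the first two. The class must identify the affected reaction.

Question 1: When is a single molt misleading?

It misleads when residual activity, as after RNAi, lets surplus substrate push through a weakened pathway. Precursors must then be compared with ecdysone at L3.

Question 2: Can that happen here?

It cannot, because the deletion leaves no enzyme for extra substrate to drive. A compound that permits molting must enter beyond the missing reaction.

Question 3: Which reaction is affected?

The L2 counts can be read directly. Cholesterol fails and 7-dehydrocholesterol works, so the block is the conversion of the former into the latter.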